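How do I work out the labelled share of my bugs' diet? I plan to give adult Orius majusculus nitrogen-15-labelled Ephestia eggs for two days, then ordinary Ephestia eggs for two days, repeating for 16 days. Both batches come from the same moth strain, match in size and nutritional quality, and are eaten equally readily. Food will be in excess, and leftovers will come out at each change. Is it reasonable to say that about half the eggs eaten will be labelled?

The amount eaten from each batch is the number of days it is available multiplied by the daily feeding rate on those days. Time is a good stand-in for intake whenever the rates match.

They can fail to match when rich food is rotated with poorer prey. Put these adults on Ephestia eggs and young Spodoptera littoralis in two-day turns, and they remove only around a third of the larvae per prey period that they would on larvae alone. That design calls for removal counts under each schedule, a prey-only group and a control with empty gaps between egg meals.

Your bugs get equally good, equally acceptable eggs every day, so as far as feeding goes they are on one continuous diet. The rate cancels, leaving labelled days divided by total days, or 8/16. Clearing out leftovers also keeps one batch from being eaten during the other's turn.

Go ahead with your schedule, and state that approximately 50% of the eggs eaten are labelled.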